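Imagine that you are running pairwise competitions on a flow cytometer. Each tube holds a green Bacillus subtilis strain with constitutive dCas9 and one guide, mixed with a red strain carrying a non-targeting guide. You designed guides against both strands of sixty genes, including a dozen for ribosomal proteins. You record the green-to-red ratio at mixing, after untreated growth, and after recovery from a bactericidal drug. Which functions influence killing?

Most of you would go straight to the coding-strand guides, because they repress best. But think about the ribosomal tubes. If those strains grew at all, they will leave hardly any green events even without the drug, and you cannot measure killing in cells that are already gone.

Now turn to the template-strand guides. They trim expression only a little. Most genes tolerate that, but growth depends so closely on ribosome supply that here you get a viable partial loss-of-function mutant.

So split the data by strand and keep it split. For each tube, take log2 of the treated color ratio over the untreated ratio. Plot the template-strand values by function, beside competitions in which both colors carry non-targeting guides. Expect the ribosomal group to move upward together, probably because slower metabolism protects cells. That expectation comes from antibiotics in a different species, so test it. And plate for absolute survivors, because a slow strain can look enriched just because the untreated tube went through more doublings.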